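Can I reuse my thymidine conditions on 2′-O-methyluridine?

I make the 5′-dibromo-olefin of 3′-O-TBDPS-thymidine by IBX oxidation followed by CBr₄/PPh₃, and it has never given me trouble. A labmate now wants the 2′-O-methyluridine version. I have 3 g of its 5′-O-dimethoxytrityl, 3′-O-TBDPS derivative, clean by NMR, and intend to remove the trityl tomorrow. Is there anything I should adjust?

Best answer: Benzoylate N3 before removing that trityl. Unlike thymidine, this uridine can give mostly a polar dead-end product, possibly because unprotected uracil attacks the aldehyde. Heating and waiting will not rescue it.

Use benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours at room temperature. Work up, detritylate, and confirm by NMR that the imide NH is gone. Then oxidize and olefinate, expecting roughly half the alcohol to become product. The unprotected failure is thinly documented, but a small pilot will check your protected route.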